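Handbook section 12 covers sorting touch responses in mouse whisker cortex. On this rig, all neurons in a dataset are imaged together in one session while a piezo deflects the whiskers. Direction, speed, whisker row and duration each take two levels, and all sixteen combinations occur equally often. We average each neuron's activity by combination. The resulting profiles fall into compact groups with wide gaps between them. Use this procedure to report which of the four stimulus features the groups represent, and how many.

Most people would cluster the profiles and report the feature set with the highest adjusted mutual information (AMI). That is right here. The maximum tends to undercount when correlated variables or pooled sessions blur clusters together, but our crossed features are uncorrelated and come from one session. AMI's penalty on extra variables matters little with such distinct groups.

1. Centre profiles and features and scale them to unit length, so that only tuning shape counts.
2. Add each profile's mirror image, because encoding can have either sign.
3. Run spherical k-means for three to ten clusters, giving partitions U. Decide beforehand whether to admit two clusters, which may only reflect mirroring.
4. For every feature subset, assign profiles to the nearest signed feature by cosine similarity. This gives the predicted partition V.
5. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information and H is entropy. Subtracting the expectation E[MI] removes chance agreement.
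6. Jackknife to check stability, then report the winning subset and its size.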